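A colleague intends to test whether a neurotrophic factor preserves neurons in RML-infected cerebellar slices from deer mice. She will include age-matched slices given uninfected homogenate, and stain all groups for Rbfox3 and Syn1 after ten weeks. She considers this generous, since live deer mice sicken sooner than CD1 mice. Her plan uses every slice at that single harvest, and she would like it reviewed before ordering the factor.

The usual approach is to borrow a short slice schedule and adjust it by how quickly the animals fall ill, but animal timing misleads here. Although deer mice sicken sooner, RML replicates in their cerebellar slices only about a quarter as fast as in CD1 cerebellar slices. Even the CD1 slices, whose prion load plateaus near day 77, show no detectable Rbfox3 or Syn1 loss until about day 140. She should expect ten weeks to be too early, in which case a useful factor and a useless one would look alike.

She cannot get the right date by multiplying 140 by four, either. A replication rate does not tell her when staining will fall, so she needs to establish that directly.

1. She should titrate her inoculum and use the intended experimental dose in a pilot with two separate preparations.
2. Each preparation should supply untreated infected slices, age-matched slices given uninfected homogenate, and infected slices treated with a known anti-prion compound.
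3. She should harvest on days 84, 112, 140 and 168, and reserve plenty of slices for later dates. The window of days 140–168 is a starting point for CD1 tissue, and hers may need longer.
4. At each harvest she should measure Rbfox3 and Syn1 area in the granule layer, for instance as the mean of three fields per slice. Glia are a poor guide, since in CD1 slices Iba1 rises after neuronal markers fall and Gfap does not respond.
5. She should allow 72 mL of medium per insert for 24 weeks of three 1 mL changes weekly, plus more for the reserves. A backup batch is prudent, as long cultures can die.

The order for the factor should wait until she has a date when untreated infected slices fall below their controls and the reference compound gives detectable rescue.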